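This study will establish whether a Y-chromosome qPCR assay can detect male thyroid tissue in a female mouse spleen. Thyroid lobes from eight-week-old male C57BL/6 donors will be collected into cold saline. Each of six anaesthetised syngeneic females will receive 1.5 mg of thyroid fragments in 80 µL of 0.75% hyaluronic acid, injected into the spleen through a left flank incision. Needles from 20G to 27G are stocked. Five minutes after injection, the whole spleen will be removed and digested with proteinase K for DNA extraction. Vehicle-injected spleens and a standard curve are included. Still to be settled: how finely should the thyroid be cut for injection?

Fragment size would ordinarily be governed by graft survival, since thick pieces become hypoxic before vessels grow in and excessive mincing destroys follicles, though results differ between laboratories on whether finer pieces survive less well. Here the spleen is removed after five minutes. Necrosis, revascularisation and rejection of male antigens have no time to alter the result, and damaged cells supply Y-chromosome DNA as well as intact ones do. Viability therefore places no constraint on cutting.

Uneven distribution is similarly unimportant. A few coarse pieces could be missed in a biopsy, but the whole organ is digested, and proteinase K readily dissolves submillimetre thyroid fragments. The mixed lysate will represent all retained tissue. Nor does size change the expected signal: 1.5 mg should contribute a few hundred thousand nuclei among roughly one to two hundred million splenic cells, giving tens of Y copies per 100 ng of DNA. That should be detectable, with the standard curve confirming the margin.

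Delivery is the only step on which size has much bearing. Pieces approaching the needle bore can jam, letting the carrier through while tissue remains behind. A 27G needle, with a bore near 0.2 mm, would demand laborious mincing, with losses on the blade and dish. A 20G needle passes larger pieces but leaves a wider track, and 80 µL is a substantial volume for a mouse spleen, so reflux is a risk even within five minutes. An intermediate gauge balances these concerns, while the viscous hyaluronic acid slows settling in the syringe and helps retain the fragments. Partial loss would weaken the signal but is unlikely to abolish it.

The thyroid will therefore be cut only finely enough to pass freely through a 22G needle, into pieces about 0.2 to 0.3 mm across. The suspension will be injected slowly, with brief pressure over the puncture on withdrawal to limit leakage. This is very likely to be adequate for a detection study, and no comparison of fragment sizes is warranted.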